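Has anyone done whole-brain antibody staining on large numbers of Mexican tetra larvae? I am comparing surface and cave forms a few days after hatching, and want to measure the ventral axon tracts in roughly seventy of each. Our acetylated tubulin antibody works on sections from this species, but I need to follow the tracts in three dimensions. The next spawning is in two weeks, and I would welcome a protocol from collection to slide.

Fix a trial batch in 2% trichloroacetic acid (TCA) before putting anything in paraformaldehyde. In larval zebrafish, that choice lets a brief collagenase treatment break up the body and leave the brain whole, probably because the proteins are precipitated without being cross-linked. The standard aldehyde route would leave you removing jaws and gills individually for about twelve hours. Transfer to tetras is an open question, and even in zebrafish there are no firm figures for recovery or maximum age.

Make up the TCA in PBST, using 1% Triton X-100 in PBS. Anesthetized larvae need several hours in it at room temperature, or a night at 4°C. Rinse them several times in PBST, then set them rocking in PBS containing 1 mg/mL collagenase. No best enzyme type or temperature is known, so begin at room temperature with tubes for 10, 15 and 20 minutes. Halt any tube sooner if its larvae start to collapse, using several PBST rinses. Pour each into a Petri dish of PBST, swirl lightly, and lift out the freed brains, with or without spinal cord.

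For staining, use an hour's block in 5% normal goat serum and 2% BSA in PBST. The zebrafish procedure needs neither methanol nor proteinase K. Try your primary at 1:1,000 overnight at 4°C, wash, and follow with secondary at 1:500 under the same conditions. Build up electrical tape on a slide, cut out a chamber, and mount in PBS. At the right depth, pushing the coverslip turns the brain over.

Assess cave and surface fish separately. Record what fraction yield whole brains, look for continuous fluorescent tracts, and cut the digestion time if you get pieces. Expect muddy bright-field images, and verify other antibodies against paraformaldehyde-fixed material, since TCA spoils some antigens. If either form will not separate cleanly, dissect both by hand so that preparation stays comparable.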